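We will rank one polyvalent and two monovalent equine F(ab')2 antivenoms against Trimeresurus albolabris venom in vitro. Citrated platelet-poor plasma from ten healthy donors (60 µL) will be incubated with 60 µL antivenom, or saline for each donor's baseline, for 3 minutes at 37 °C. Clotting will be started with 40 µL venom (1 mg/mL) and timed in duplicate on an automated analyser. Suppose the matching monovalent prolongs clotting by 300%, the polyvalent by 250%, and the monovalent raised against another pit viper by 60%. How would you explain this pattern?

If this ranking turned out wrong despite tidy baselines and duplicates, where would I look? Saline matches the dilution, but it cannot show what the antivenom preparation itself does to clotting. Antivenom makes up 60 of the 160 µL, and concentrated protein, stabilisers or preservative could slow fibrin formation without neutralising anything.

How large would that effect have to be? The leading products give clotting times of 4 and 3.5 times baseline. The third is also equine F(ab')2, added at the same volume, yet gives only 1.6 times baseline. Even if all of that were nonspecific, a shared effect would leave most of the larger delays unexplained. The two leaders would need to be far more anticoagulant in themselves, and also happen to be the products expected to recognise this venom. I find that unlikely. Timing thrombin-triggered clotting with each antivenom against saline would check it, and would matter mainly for the 60% result.

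I also wonder about the gap between 300% and 250%. That is only about a 14% difference in clotting time. Products can differ in antibody concentration, and clotting time is not proportional to the venom neutralised, so this small gap says little about antibody quality.

I would therefore explain the pattern as specific neutralisation of the venom's thrombin-like enzymes, which clot fibrinogen even in citrated plasma without added calcium. The matching monovalent works best because it was raised against these enzymes. The polyvalent comes close, presumably because its immunising mixture includes this venom or a close relative. The other monovalent probably cross-reacts weakly with related enzymes, although some of its effect could come from the formulation. Per volume, at this venom dose, I would rank the matching monovalent slightly above the polyvalent and both well above the third, for neutralising clotting activity in vitro.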